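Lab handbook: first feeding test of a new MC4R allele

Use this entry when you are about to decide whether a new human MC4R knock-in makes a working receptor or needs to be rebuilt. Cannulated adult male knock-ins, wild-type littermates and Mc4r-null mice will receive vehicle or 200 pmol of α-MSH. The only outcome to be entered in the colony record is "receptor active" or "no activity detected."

Run the single high dose as planned. Such a dose can hide reduced sensitivity, which matters when a line is being approved as a normal control. Here you are asking only whether the receptor works at all, and one dose answers that.

1. Dissolve α-MSH at 100 pmol/µL in artificial cerebrospinal fluid. A strong stimulus gives a working receptor a good chance to show itself.
2. Inject 2 µL of peptide or vehicle into the lateral ventricle two hours before lights off. Vehicle accounts for the effects of handling and injection.
3. Weigh the food after five hours and normalize to the same period on the previous day. This allows for individual differences in appetite.
4. Compare the peptide's effect across genotypes. Littermates confirm that the preparation is active, and null mice reveal any suppression that does not require MC4R.
5. If the peptide reduces knock-in feeding relative to vehicle, and by more than it does in null mice, enter "receptor active" and keep the line.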